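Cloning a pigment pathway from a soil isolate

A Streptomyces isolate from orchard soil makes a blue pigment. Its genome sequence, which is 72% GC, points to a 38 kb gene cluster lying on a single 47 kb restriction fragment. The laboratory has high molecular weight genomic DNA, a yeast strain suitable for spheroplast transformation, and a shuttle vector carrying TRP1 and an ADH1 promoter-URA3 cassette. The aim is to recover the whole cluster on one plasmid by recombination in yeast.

Build the vector with homology arms of about 1 kb on either side of the entire cassette, and cut it between promoter and gene:

backbone – left arm – ADH1 promoter – cut site – URA3 – right arm – backbone

A vector that recloses by end joining expresses URA3 again, so its host dies on 5-fluoroorotic acid (5-FOA). Recombination at both arms exchanges the cassette for the cluster, and the host lives. The arms need not be at the tips of the DNA.

The familiar design puts 50 bp hooks between promoter and gene, where only about 130 bp is tolerated. It is cheap and sometimes succeeds, but it can yield nothing, probably because short hooks recombine poorly. Long arms without counter-selection give mostly empty vector.

1. Set boundaries that retain the full upstream regions of the outermost genes, since clipping an activator's promoter can silence the pathway.
2. Amplify about 1 kb at each boundary, within the 47 kb fragment. Preserve the arms' genomic order and orientation.
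3. Use overlap PCR to remove any stuffer from the cassette, leaving a short linker with a site, such as PmeI, that is absent from arms and backbone.
4. Remove the old cassette from the backbone, then join backbone, arms and new cassette by overlap assembly.
5. Linearize, and transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg digested genomic DNA. Plate without tryptophan on 1 mg/ml 5-FOA.
6. Test colonies by PCR for both ends and the middle of the cluster, however few appear, and confirm recovered plasmids by digestion. If most are empty, check that the uncut vector makes yeast sensitive to 5-FOA.

The evidence for this layout is limited and does not separate arm length from arm position, so let your own screen establish the yield.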